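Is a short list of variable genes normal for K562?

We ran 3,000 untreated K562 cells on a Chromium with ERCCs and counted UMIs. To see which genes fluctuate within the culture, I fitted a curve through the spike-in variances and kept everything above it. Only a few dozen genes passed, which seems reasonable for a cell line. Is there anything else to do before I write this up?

Your threshold may be what made the list short. ERCCs in droplets can carry extra noise that endogenous genes lack, so they are no dependable noise floor. Refitting to the K562 genes would absorb real variation, which even cell lines have.

Delete the spike-in rows and recompute each cell's total, N. For each gene, with counts k in n cells, take M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1), using unlogged values. The technical expectation is simply Poisson, V = M. Compare V/M with ratios from repeated Poisson(N × M) simulations, and choose a cutoff that controls the false discovery rate. Highly expressed hits should also beat about 1 + 0.01μ, where μ is mean UMIs per cell.

Reports from different groups conflict, so test this on your run. On a log plot of V against M, the low end should track equality. Leave the baseline alone if ERCCs or abundant genes rise above it. In your write-up, give effect sizes and note that variable lysis could contribute.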